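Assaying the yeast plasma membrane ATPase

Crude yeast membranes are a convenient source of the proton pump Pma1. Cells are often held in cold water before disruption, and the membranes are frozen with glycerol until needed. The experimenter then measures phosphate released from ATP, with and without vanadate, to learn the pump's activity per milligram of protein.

Harvest without starvation and assay the membranes the same day. Expect glucose starvation to cost about 80% of Pma1 activity and frozen storage about half, even with glycerol. Together they can leave it undetectable, while oligomycin-sensitive background still responds to vanadate.

Run uninhibited, 400 µM vanadate and 40 µM oligomycin wells, then subtract oligomycin-sensitive activity from vanadate-sensitive activity. This correction fails with oligomycin-resistant transporter variants. Because the loss estimates have limited support, check fresh against thawed portions of your own preparation.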